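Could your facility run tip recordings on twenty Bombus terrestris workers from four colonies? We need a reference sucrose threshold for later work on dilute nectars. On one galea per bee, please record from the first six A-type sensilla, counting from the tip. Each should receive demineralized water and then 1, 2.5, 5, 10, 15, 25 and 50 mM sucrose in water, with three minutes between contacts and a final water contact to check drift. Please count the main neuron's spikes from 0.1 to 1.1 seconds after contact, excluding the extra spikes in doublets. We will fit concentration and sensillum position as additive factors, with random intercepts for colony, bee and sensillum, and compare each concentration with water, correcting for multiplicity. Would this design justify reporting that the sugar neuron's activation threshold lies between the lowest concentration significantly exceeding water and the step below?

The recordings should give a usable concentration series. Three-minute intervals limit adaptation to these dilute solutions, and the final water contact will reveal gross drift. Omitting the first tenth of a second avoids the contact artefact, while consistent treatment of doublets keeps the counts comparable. The comparison with water has a weakness that was found experimentally in these hairs and could not be inferred from the design. Sensilla 4 to 6 tend to fire more to plain water than sensilla 1 to 3, and those spikes cannot be sorted from the sugar neuron's. Nonstimulating sugars suppress this firing above roughly 10 mM, and sucrose may well do the same.

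The difference from water would then equal the spikes gained through sugar minus the water spikes lost. A real response could be partly cancelled, raising the apparent threshold by an unknown amount. An additive position term cannot repair this, because it removes a constant offset, whereas this background changes with concentration. Half the proposed recordings carry that risk.

The statement would therefore not be justified as designed. Record sensilla 1 to 3 in every bee, keeping the same series and counting rules. Because the evidence for the positional pattern is narrow, first apply water to all six positions in a few workers to confirm it. Then report the lowest concentration significantly exceeding water, with the step below, as an operational threshold for those three hairs.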